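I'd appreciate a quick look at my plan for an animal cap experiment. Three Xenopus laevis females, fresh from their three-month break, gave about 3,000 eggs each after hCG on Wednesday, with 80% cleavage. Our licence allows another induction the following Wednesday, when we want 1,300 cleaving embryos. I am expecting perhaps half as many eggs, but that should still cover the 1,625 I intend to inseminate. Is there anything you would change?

The usual approach is to expect a smaller clutch of normal quality, but that underestimates the eggs and probably overestimates how many will cleave. After seven days, your frogs should again average around 3,000 eggs each. Put your allowance into cleavage instead, using 0.65 × 80% = 52%. At that rate, 1,625 eggs would give only about 850 embryos, so inseminate 1,300 / 0.52 = 2,500 and prepare enough dishes and sperm. Reduced fertilisability is less well supported than the maintained clutch size, so count cleaving eggs early and record both weeks' rates to refine the factor.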